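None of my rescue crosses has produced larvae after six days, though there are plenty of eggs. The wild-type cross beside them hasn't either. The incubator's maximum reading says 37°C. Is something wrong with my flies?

Your stocks are probably fine, and the incubator is the likely culprit, since the wild-type cross failed too. Eggs normally hatch in about a day at 25°C. A spell at 37°C can kill embryos, and sustained temperatures above about 30°C can sterilise males while females keep laying unfertilised eggs.

Set up fresh crosses on new food, using males and virgins that were never in that incubator. Keep them at a verified 25°C, or on a bench at about 22°C, and include a wild-type cross. You should see larvae within two or three days. The old eggs will not hatch now. If the exposed parents are irreplaceable, move them too and flip them every few days, as males often regain fertility in a week or two.

Move any stocks out of that incubator and check that they are still producing larvae. Then reset its maximum reading and log the temperature for 48 hours with an independent probe. Include a full light cycle, since lamps can overheat a chamber when cooling fails, and ask whether anyone borrowed it for a heat shock or bacterial plates.

If unexposed wild-type flies also fail at the right temperature, try another batch of food, in case this one is too dry or has too much preservative.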